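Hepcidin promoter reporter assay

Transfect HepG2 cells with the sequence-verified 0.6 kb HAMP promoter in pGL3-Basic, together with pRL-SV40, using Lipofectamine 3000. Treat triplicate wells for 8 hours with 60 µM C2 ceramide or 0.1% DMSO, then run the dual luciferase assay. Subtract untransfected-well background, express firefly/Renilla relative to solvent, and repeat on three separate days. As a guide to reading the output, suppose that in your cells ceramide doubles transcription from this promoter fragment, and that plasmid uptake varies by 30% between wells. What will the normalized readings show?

Let's write firefly over Renilla and see what else could move either. Lipofectamine, the plasmid backbones and DMSO, matched at 0.1%, are common to both arms. Because the plasmids enter in the same complexes, a well taking up 30% more makes about 30% more of both enzymes, and that largely cancels.

Ceramide is the one difference. At 60 µM it can stress cells, so we should ask whether it shifts SV40-driven Renilla. To erase our induction, it would have to double Renilla selectively, which is unlikely in eight hours against an existing pool of enzyme. Modest cell loss or slower translation affects both reporters and mostly divides out. We can check by comparing average raw Renilla between treatments.

We also measure accumulated protein, which lags transcription. With a firefly half-life of roughly three to four hours, eight hours takes us most of the way to the new level, so the lag only trims the response.

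We should see solvent at 1 and ceramide approaching twofold, roughly 1.6 to 2, with normalized wells scattering much less than the 30% in the raw counts. The assay should report the promoter induction fairly as written.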